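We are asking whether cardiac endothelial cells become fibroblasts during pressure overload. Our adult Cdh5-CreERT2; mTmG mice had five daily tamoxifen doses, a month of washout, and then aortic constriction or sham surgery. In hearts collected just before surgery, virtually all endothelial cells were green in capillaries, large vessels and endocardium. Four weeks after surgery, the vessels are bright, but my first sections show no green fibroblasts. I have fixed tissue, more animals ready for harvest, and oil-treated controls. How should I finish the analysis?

Most people would stain for fibroblasts and count how many are green using the existing reporter, and that is the right approach here.

A negative trace becomes misleading when limited Cre activity switches only a small share of the starting cells. Under those conditions, reporters at Rosa26 can differ more than tenfold, and you would compare them before excluding a fate. Your presurgery hearts show virtually complete labeling in every endothelial bed. There is no substantial unmarked pool for another reporter to reveal, so you need no new cross.

1. Record the baseline as GFP-positive endothelial cells divided by all endothelial cells. Include it in the paper, because it makes the negative result interpretable.
2. Check the oil-treated hearts for leak, and check presurgery fibroblasts for any labeling that preceded injury.
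3. Sample sections from base to apex in constricted and sham hearts, covering both interstitial and perivascular fibrosis. Code the slides so that scoring is blind.
4. Stain for PDGFRα, CD31 and nuclei. Examine confocal stacks, since a thin green endothelial membrane can appear to belong to the fibroblast beside it.
5. For each mouse, divide GFP-positive fibroblasts by all fibroblasts scored. Confirm any candidates with an independent fibroblast marker.
6. Repeat the measurement by flow cytometry on fresh hearts. Gate on live, single, PDGFRα-positive cells lacking CD31 and CD45, taking care to exclude doublets.
7. Compare constricted and sham groups with the mouse as the unit of replication, and report how many cells you examined.

If labeling remains at background, conclude that preexisting endothelium makes no appreciable contribution to fibroblasts over these four weeks. Keep that statement to this injury model and interval, since labeling in adults does not address where the resident fibroblasts came from in the embryo.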